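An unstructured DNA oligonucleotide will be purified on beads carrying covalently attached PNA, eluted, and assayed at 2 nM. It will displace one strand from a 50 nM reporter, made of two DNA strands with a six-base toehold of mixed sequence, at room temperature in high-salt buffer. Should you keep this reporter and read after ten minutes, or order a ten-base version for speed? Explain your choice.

Model answer: Folding could hide the input's binding site, but this input is unstructured.

The plan relies on a standard rate in a workflow containing an unusual backbone. Standard rates mislead when the reacting molecules differ from those that established them. Displacement from a PNA–DNA duplex is such a case: it runs tenfold or more below all-DNA expectations and keeps gaining speed through ten toehold bases, probably in part because strong PNA–DNA pairs must be broken.

Here, however, the PNA stays on the beads, and all three reacting strands are DNA. The ordinary rule applies, with rates levelling off near six bases and 10⁶ M⁻¹s⁻¹. At 50 nM, 90% of the signal should arrive in about a minute, so a longer toehold would gain little. Keep the reporter and read at ten minutes.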